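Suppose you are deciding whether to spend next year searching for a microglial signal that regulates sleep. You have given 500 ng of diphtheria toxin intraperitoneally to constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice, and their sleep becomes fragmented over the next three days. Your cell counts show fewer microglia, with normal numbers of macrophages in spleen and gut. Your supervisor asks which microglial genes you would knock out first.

A depletion experiment can kill any cell that makes enough receptor and meets enough toxin, whether or not you count it. In these animals, that includes lung interstitial macrophages, which express Tmem119 and Cx3cr1 in adulthood. They succumb to something like one tenth of the dose needed to reduce microglia, perhaps because no blood-brain barrier shields them. So your sleepless mice have probably lost at least two populations, and your gene list assumes they lost one.

Before choosing knockouts, look up both drivers across the body and collect the organs where they overlap. Run 0, 50, about 150 and 500 ng, with receptor-negative littermates also receiving toxin. Sample brain and periphery on days 1, 3 and 7, since the lung can refill within a week. Count interstitial macrophages apart from the plentiful alveolar ones.

Now record sleep at a dose verified to deplete the lung cells while preserving microglia throughout. We cannot predict the answer. If sleep still fragments, microglial loss is unlikely to be the whole explanation. If sleep is normal, your project is better founded, though other effects of the high dose remain possible.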